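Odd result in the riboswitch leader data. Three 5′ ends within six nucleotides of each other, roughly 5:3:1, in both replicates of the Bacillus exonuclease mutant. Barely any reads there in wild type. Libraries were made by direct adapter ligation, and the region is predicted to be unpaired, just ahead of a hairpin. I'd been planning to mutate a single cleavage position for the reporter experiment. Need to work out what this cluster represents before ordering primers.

My best bet is one cleavage region cut at several positions, with the downstream products normally cleared by the exonuclease. An unpaired stretch just ahead of a hairpin would suit RNase Y. A single substitution would probably just shift the cut, so I'll redesign around the whole cluster.

1. I'll first check the raw junctions and the promoter position. If the cluster could be a set of transcription starts, a strong increase after RppH pretreatment would support that.
2. The main alternative is one cut followed by trimming. In B. subtilis lacking J1, unligatable 5′ hydroxyls from EndoA or the glmS ribozyme can lose two nucleotides, sometimes more, exposing monophosphates. If that's our background, the cut could lie 2 nt before the first peak, so I'll check there for EndoA's UACAU motif or the glmS site. Losing all three on RNase Y depletion would implicate Y, but wouldn't exclude trimming.
3. Ligation bias could distort the 5:3:1 ratio, so I won't assume the tallest peak is the main cut. Primer extension on the existing RNA is the quickest independent check, and also sees hydroxyl ends. An extra upstream end that ligates only after kinase treatment would be the likely cut.

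I'll order that extension primer first, about 80 nt downstream, then primers for a same-length replacement of ten to twelve bases spanning the cluster and any upstream cut. A hairpin disruption and its compensatory rescue are the fallback if cutting persists. Before ordering, I'll fold each design in both riboswitch states. Then I'll assay the reporters with and without ligand and remap their ends in the exonuclease mutant, to catch any displaced cleavage.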